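Activity that has been reduced is easily mistaken for activity that has ended. To measure unconscious motor learning, experimenters distort visual feedback and occasionally ask participants to reach without compensating deliberately. Some strategy probably lingers, so unconscious learning can appear to improve when it hasn't.

Cell biologists make a comparable assumption when they treat fibroblasts immortalised with large T as lacking p53, a regulator of damage responses. The protein is still present, and persistent, severe DNA damage can turn on its targets, probably by overcoming the inhibition.

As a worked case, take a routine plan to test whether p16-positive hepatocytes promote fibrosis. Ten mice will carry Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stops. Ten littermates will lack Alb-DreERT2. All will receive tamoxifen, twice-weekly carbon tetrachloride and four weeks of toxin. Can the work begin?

A silenced element is again being counted as zero, and any residue will contaminate whichever group has more of it. Once Alb-DreERT2 acts, a single stop restrains DTR throughout the lineage, much as large T restrains p53. It probably leaks, and sustained toxin can then cause fibrosis that these controls escape, making helpful ablation look weaker.

Revise the breeding before starting. The ten controls should retain Alb-DreERT2 and DTR and lack p16-CreERT2, with tamoxifen, toxin and injury unchanged. Score each liver zone separately, because fibrosis outside the pericentral region that carbon tetrachloride mainly damages can flag the artifact.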